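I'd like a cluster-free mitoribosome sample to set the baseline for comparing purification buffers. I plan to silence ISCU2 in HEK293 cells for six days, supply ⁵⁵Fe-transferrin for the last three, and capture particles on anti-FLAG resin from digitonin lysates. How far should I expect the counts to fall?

They may rise. Your knockdown acts on the cells that also deliver your label, and boosting a signal's supply can conceal a loss. Similarly, degrading certain gene-activating cofactors can increase production of an introduced protein, possibly masking its weaker chromosome binding.

Your extra supply is iron. ISCU2-depleted cells act starved and stockpile it in mitochondria, where it probably forms aggregates that follow the resin. Your baseline could then exceed the genuine signal.

Other laboratories report mixed results, so check lysate iron and control-resin counts under knockdown. Since ISCU2 depletion can raise counts even with real clusters, make your baseline by depleting the ligating subunits of every cluster. Confirm similar lysate ⁵⁵Fe per milligram, blot for bait and partners, and look for counts approaching those of an unrelated, identically tagged mitochondrial protein.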